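Four weeks after a single dose, a morpholino can be working better than ever in lab-grown retina. These molecules alter RNA splicing, and in flat cultures they peak within days. Slow entry and persistence may explain the difference. Testing retina on the flat-culture timetable undersells a useful molecule.

Methane-producing cultures can also run late. Given hexadecane labelled with carbon-13, they may consume it weeks after the ordinary compound, for unknown reasons. The usual harvest then yields too little labelled DNA. The common error is to measure an unfamiliar case when a familiar one would be ready.

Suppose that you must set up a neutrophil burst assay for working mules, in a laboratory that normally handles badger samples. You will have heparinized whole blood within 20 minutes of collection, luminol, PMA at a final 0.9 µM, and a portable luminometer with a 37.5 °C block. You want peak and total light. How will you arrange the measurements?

| Part | Retina | Cultures | Blood |
|---|---|---|---|
| Source of expectations | Flat cultures | Ordinary hexadecane | Badgers |
| Possibly slower case | Mature tissue | Labelled hexadecane | Mules |
| Result of stopping early | Little splicing change | Little labelled DNA | Low peak and total |

A badger-length recording could thus make mules seem to have weak neutrophils. The table matches a pattern, and implies no common mechanism.

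**What to know.** Badgers peak at 10–15 minutes, but horse blood under these conditions peaks at about 50–60. The reason is unknown. A similar delay in mules is plausible and needs checking.

**What to do.** Pilot a few mules, reading stimulated and buffer tubes every 5 minutes for at least 90. One tube gives a whole curve, so there is no need for staggered harvests as with the cultures. Each stimulated curve should crest and decline. Extend the recording if it doesn't, and let the slowest mule set the final duration.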